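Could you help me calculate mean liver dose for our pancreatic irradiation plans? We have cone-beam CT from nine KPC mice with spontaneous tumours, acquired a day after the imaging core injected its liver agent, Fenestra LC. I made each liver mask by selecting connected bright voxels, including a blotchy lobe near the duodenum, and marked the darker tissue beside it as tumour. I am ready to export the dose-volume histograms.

The blotchy lobe near the duodenum may be part of your tumour. With a day to accumulate, Fenestra LC enters even poorly perfused KPC tumours and can make portions as bright as liver. Your masks could therefore count tumour as liver, inflating the liver dose while leaving some cancer outside the target.

Correct the anatomy before exporting anything.

1. Trace the true liver lobes from the diaphragm downwards in three planes, and identify the spleen separately.
2. Compare the blotchy structure with ultrasound. Where it matches the pancreatic mass, remove it from the liver mask.
3. Redraw that mass as one target, joining its enhanced portions with those as faint as kidney.
4. Revise the beams and recalculate. For equal-sized voxels, mean liver dose is the sum of doses in the corrected liver mask divided by its voxel count.

No validated intensity cutoff separates these tissues, and the uptake is only lightly documented. At necropsy, verify the mass's position and scan it next to liver, spleen and kidney. Bear in mind that enhancement may not separate cancer from neighbouring diseased pancreas.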